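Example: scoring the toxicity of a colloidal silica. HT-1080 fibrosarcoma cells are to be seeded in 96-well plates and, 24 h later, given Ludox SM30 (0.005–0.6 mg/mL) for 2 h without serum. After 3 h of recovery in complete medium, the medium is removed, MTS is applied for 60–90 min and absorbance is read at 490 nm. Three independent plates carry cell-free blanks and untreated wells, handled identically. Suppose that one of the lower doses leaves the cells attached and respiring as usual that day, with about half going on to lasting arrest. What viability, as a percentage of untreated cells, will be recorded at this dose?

We start with what the assay measures. Metabolically active cells reduce MTS to a soluble formazan, so the blank-corrected absorbance reflects the number of cells in the well multiplied by their average reducing activity. It does not test whether those cells can divide again.

At this dose, the cells remain attached, so none are lost when the medium is removed. They are also respiring normally, so a cell destined for lasting arrest should make about as much formazan as one that will go on to form a colony.

Could the untreated cells pull ahead by dividing before the reading? Only about six hours pass between adding the silica and reading the plate. With a doubling time of roughly a day, untreated cells would increase by at most about 20% in that time. Even if half the treated cells stopped dividing immediately, their wells would increase by about 10%, giving a ratio of 1.1/1.2, or roughly 92%. Any delay in the arrest, or continued growth in the size of arrested cells, would bring the result closer to 100%. This gap is comparable to ordinary variation between wells.

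The serum-free period is shared with the untreated wells, and most free silica leaves with the medium changes, so neither should shift the ratio appreciably. Repeating the experiment on three plates will make the estimate more precise, but every plate is read too early to show the loss of proliferation. Detecting it requires following growth for several days or, better, replating the cells and counting colonies after one to two weeks, when survival should be about half that of controls.

The recorded viability will therefore be close to 100% of untreated cells, and the dose will appear harmless even though about half the cells have lost the ability to keep dividing.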